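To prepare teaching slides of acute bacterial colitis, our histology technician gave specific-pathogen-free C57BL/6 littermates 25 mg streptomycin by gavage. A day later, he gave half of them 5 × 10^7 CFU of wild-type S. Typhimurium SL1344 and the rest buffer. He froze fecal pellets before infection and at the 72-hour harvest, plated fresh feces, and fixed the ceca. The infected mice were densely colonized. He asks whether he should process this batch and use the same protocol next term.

Keep the streptomycin protocol and process the batch. The choice of antibiotic becomes a concern when specific-pathogen-free mice receive a SPI-2-deficient strain, or when tissue is needed within about the first day. In those cases, streptomycin can allow dense colonization with little inflammation, and ampicillin is more dependable for a strain that is already resistant to it.

Here the strain is wild type and the harvest was at 72 hours. With both secretion systems working, the early lag after streptomycin is already closing by about one day, and colitis is normally well established by day three. There is no reason to switch. Ordinary SL1344 is also resistant to streptomycin but sensitive to ampicillin, so residual ampicillin could suppress the inoculum.

He can finish the work in the usual way.

1. Convert the plate counts to CFU per gram of feces, and check that the buffer controls yielded no Salmonella.
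2. Assay lipocalin-2 in both sets of frozen pellets. It should be low before infection and well above 200 ng/g in infected animals at harvest.
3. Embed and section the ceca, then stain them with hematoxylin and eosin.
4. Score coded slides for submucosal edema, neutrophil infiltration, goblet cell loss and epithelial damage. This establishes the colitis directly, since counts show only colonization.
5. Pair representative infected sections with sections from the buffer controls, which received the same antibiotic, and label them with the strain, pretreatment and time point.

Next term, he should again gavage 25 mg streptomycin, wait 24 hours, infect orally with 5 × 10^7 CFU and harvest at 72 hours. The approved welfare checks should continue throughout, because wild-type infection spreads systemically in C57BL/6 mice. His design suits its purpose as written.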